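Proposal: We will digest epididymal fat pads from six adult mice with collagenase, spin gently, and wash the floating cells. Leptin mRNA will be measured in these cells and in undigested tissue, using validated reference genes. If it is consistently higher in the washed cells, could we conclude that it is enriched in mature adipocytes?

Review: You identify a cell type by where it ends up in a tube. That misleads when much of the intended population goes elsewhere, leaving an unrepresentative remnant. It is a real concern with adipocytes differentiated in culture. OP9 cells induced for six days are expected to pellet, although other cultures can yield floaters, and the unexplained difference makes it necessary to check both fractions.

Your cells, however, come straight from adult white fat. Each mature adipocyte is mostly one lipid droplet, which makes it lighter than the buffer, and flotation is the appropriate way to collect it. The result would support your conclusion. Harvest and wash the floating layer as proposed.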